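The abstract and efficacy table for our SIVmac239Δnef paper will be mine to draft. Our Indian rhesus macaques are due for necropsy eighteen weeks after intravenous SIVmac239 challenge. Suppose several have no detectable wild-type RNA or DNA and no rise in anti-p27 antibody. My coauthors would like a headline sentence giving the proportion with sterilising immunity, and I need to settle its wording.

I should withhold "sterilising" until we have tested nodes and spleen for Nef traces, blind, beside tissues from matched vaccinees that were never challenged. CD8+ T cells in nodes recognise challenge-specific Nef even among macaques passing our routine tests. A clean spleen stain won't settle things, since that is expected with this vaccine.

If unchallenged animals react similarly, that assay changes nothing. If only challenged animals respond, I'll write "probable controlled or cleared infection", keeping classifications where T cells are the sole evidence. For now, the abstract will say "protected from overt infection".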